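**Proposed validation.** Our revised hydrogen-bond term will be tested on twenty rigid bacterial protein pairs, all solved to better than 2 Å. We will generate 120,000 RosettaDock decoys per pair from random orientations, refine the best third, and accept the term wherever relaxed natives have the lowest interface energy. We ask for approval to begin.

**Colleague's assessment.** Poor reference coordinates are a common objection, but hardly at this resolution. I would withhold approval because the incumbent is hand-placed and the opposition is left to a lottery. With searches that travel so little, even a large sample can omit the candidate that would have won.

Here that candidate is a wrong interface which your term rewards too generously. If no decoy falls near it, you will accept a broken term.

Random-start runs of this size do miss funnels deeper than the native, and adding cluster polishing or a split-run check would not exclude them. Replace the first stage with replica exchange, which costs about the same. Use three temperatures and four independent runs of five million steps, capping the contact reward at −10 in two. Refine everything except the hottest level and interchain scores above +10, matching the native protocol. Accept the term provisionally where the runs converge and the native basin is clearly lowest, reject it where another is clearly deeper, and call the remainder inconclusive.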